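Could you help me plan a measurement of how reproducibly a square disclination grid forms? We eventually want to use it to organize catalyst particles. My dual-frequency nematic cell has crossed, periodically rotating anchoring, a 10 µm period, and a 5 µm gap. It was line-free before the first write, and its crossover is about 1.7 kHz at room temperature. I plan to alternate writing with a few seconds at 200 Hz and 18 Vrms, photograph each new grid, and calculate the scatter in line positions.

Your scatter will describe fresh grid formation only if every cycle starts without a grid. The 200 Hz step cannot guarantee that. It raises the bulk director, but parts of the network can return afterward, even at high voltage. You could end up measuring inherited lines and counting them as reproducible writing.

1. Measure the crossover on the illuminated stage, using dielectric data or the frequency at which the field's aligning effect reverses.

2. Begin each reset by sweeping from 5 kHz to 1 kHz at a constant 8 Vrms. This is the essential change, because strong director fluctuations near crossover tear up the old network. Warming raises the crossover, so widen the range if drift requires it.

3. Give the sweep tens of seconds and watch the lines. If any persist, slow down or add a little voltage, which your fairly thick cell may need. Use no more than necessary, since heating scales roughly as frequency times voltage squared.

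4. Hold at 1 kHz until the view is mostly vertically aligned and clear of lines, then remove the field.

5. After relaxation, save baseline images with and without polarizers. Accept occasional boundaries between shifted domains. If periodic patches remain, log the failure and reset again.

6. Write by applying low-frequency drive and then jumping immediately to well above crossover, at roughly 14 to 20 Vrms. Keep the low-frequency stage, because high frequency applied straight to the line-free texture gives a diagonal network.

7. Photograph each grid after the same delay and at the same temperature. Register the images to a fixed mark, then calculate the standard deviation of each line's position across cycles with clean baselines.

Run some pilot cycles first, because this reset has only qualitative support and its failure rate is unknown. If a line always survives at one spot, inspect the anchoring there. No sweep can remove a line that a pattern defect requires.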